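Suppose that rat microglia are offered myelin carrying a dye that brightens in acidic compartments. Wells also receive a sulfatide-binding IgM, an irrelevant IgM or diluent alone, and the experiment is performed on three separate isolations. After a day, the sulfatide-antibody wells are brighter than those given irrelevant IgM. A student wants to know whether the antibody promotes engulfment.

The diluent wells must settle this question. Irrelevant IgM can reduce engulfment, so an antibody that does nothing may still outshine it. For each isolation, divide the background-subtracted test signal by the diluent signal. Obtain a confidence interval from the log ratios, back-transform it, and accept stimulation only if it lies above 1. Then assess specificity by applying the same rule to test over irrelevant IgM. Also report irrelevant IgM over diluent. Suppression has been documented with only one control product, and this third ratio reveals how yours behaves.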